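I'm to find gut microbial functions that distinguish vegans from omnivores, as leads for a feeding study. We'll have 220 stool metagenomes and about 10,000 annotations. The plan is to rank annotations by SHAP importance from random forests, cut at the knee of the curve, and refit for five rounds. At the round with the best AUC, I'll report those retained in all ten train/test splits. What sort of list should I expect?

"All ten" gives every split a veto. Whenever candidates must clear a cutoff repeatedly, a little movement in rank removes many good ones. Prediction needn't suffer, because correlated candidates can cover for each other.

My candidates are annotations, many from the same pathways, and the importance metric affects how much they move. I could get ten good classifiers with almost nothing in common, and wrongly report that diet has no consistent functional signature. If the diets separate easily, pruning could shorten the list further, since a few annotations will sustain the AUC while other informative ones disappear.

So the list may be tiny or empty, and the metric can decide which. Gini importance averaged over forests can give more reproducible selections than SHAP at similar accuracy. That's an empirical matter on which labs' results are mixed, so I'll run both on identical splits and compare how often each annotation is selected.

Within each training set I'll fit 20 forests, each with its own seed and validation subset, average their normalized Gini vectors, and cut at the knee. I'll save every round's list and median AUC. If the best-scoring round leaves only a handful, I'll look through the earlier rounds before handing over any leads.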